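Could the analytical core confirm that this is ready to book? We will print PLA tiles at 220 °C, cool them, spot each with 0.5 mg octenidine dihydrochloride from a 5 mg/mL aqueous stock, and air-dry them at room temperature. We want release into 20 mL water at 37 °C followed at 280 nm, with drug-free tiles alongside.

Absorbance from the plastic is the common concern, and your drug-free tiles will account for it. We also check any job that pairs hot processing with a medium chosen for the purchased compound, because heat can alter solubility and make release look falsely low. Octenidine printed within a polymer at 220 °C can become poorly water-soluble, perhaps by shedding HCl, and is then better tested in surfactant.

That requires the drug itself to be heated. Yours goes onto cooled tiles, so it remains the salt you dissolved, and complete release would give just 0.025 mg/mL, two hundred times below your stock concentration.

Please book it as written. We will use water, prepare standards from your stock, and report blank-corrected cumulative release.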